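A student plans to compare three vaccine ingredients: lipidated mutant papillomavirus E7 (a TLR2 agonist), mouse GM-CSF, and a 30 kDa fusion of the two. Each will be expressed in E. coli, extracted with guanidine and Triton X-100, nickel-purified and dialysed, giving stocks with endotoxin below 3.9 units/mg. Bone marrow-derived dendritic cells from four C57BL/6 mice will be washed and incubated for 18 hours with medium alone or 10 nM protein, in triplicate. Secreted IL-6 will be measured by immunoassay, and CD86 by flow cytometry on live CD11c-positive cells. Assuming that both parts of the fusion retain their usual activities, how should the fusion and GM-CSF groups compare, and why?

My first question is what the fusion brings into the well besides its two activities. Endotoxin needn't cancel between separate preparations, since a lipidated protein could retain more than GM-CSF does. But 10 nM of a 30 kDa protein is 0.3 µg/ml, which gives less than 0.0012 endotoxin units/ml, or roughly 0.1 pg/ml of LPS. Appreciable dendritic cell activation generally needs around a hundred times that or more, so even tenfold under-reading in the endotoxin assay wouldn't explain a strong response.

I also consider the cells' history. If they were grown in GM-CSF, its effects are already partly built into their baseline. That applies to every group, however, and washing removes the free cytokine. Equal molarity then supplies the same amount of GM-CSF in both groups, leaving lipidated E7 as the meaningful difference.

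I expect the fusion to give much more IL-6 and higher CD86 than GM-CSF, which should stay near medium alone for IL-6 and raise CD86 modestly at most. The lipid engages TLR2, driving cytokine production and maturation through MyD88 and NF-κB, whereas GM-CSF mainly supports survival and differentiation through JAK2 and STAT5. Whether fused GM-CSF adds anything will show in the comparison with lipidated E7.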